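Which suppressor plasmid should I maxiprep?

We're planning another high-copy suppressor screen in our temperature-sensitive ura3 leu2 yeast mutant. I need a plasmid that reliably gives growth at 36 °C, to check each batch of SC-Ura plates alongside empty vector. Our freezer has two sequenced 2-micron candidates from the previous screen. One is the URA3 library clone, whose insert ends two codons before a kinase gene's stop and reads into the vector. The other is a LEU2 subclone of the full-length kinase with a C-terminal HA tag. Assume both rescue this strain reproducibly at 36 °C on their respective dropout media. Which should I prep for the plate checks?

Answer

The job of this plasmid is to show that a batch of SC-Ura supports growth of your mutant at 36 °C when a suppressor is present. It therefore has to do two things on that plate, which are to supply the missing uracil pathway gene and to rescue the temperature sensitivity.

The full-length subclone looks like the tidier construct, but it carries LEU2. Your strain is ura3, so cells holding only that plasmid will fail on SC-Ura however well the kinase suppresses. You could cotransform an empty URA3 vector or move the insert, but either adds work to obtain something you already have. Testing it on SC-Leu would say nothing about the plates you actually poured.

The library clone's odd junction deserves a moment's thought. Losing the last couple of residues and gaining a vector-encoded tail could alter a kinase's stability, localisation or activity, and its native terminator is missing too. That would matter if you were making claims about the wild-type protein. Here, though, this exact sequenced construct rescues this strain reproducibly on the relevant medium, so whatever the tail does is already included in the result. The same goes for the possibility that another part of the insert contributes to suppression, since a plate control works regardless of which gene is responsible.

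Copy number also varies between cells with 2-micron plasmids, which can give uneven colony sizes. Again, the reproducible rescue shows that this is tolerable, and the library clone shares its marker and replication system with the plasmids you will be screening, making it a representative control. Your empty vector alongside it will reveal background growth from a leaky phenotype or an incubator running cool.

Maxiprep the URA3 library clone and use it as it is. On the facts you give, I am very confident it is the right choice, and there is no need to repair the end of the gene for these checks.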